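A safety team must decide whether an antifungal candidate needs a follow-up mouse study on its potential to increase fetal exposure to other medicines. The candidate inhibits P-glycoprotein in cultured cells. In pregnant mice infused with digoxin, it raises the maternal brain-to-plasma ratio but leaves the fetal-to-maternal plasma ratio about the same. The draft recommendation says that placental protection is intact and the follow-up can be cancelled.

**1. Do these data justify cancelling?**

No. Mouse placental P-glycoprotein lies between two syncytial layers whose cytoplasms communicate through gap junctions. Narrow, poorly permeable digoxin seems to slip through them and avoid the pump. Its fetal ratio hardly responds even to complete loss of the transporter, while exposure to a bulkier medicine could climb severalfold. The brain response validates digoxin only for brain.

**2. What should the decision rest on?**

Infuse paclitaxel, a wide, lipophilic substrate, to a confirmed plateau with and without the antifungal. Sample both plasmas at the same gestational age and determine each group's unbound fractions by equilibrium dialysis. Compare (fetal concentration × fetal unbound fraction)/(maternal concentration × maternal unbound fraction), so that altered binding is not mistaken for inhibition. Since the bypass remains an inference, add knockouts to establish the assay's range.

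**3. Would a positive result predict the increase in human pregnancy?**

It would not. Human placenta has a single syncytial layer and far less P-glycoprotein at term, so the mouse effect size does not carry over.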